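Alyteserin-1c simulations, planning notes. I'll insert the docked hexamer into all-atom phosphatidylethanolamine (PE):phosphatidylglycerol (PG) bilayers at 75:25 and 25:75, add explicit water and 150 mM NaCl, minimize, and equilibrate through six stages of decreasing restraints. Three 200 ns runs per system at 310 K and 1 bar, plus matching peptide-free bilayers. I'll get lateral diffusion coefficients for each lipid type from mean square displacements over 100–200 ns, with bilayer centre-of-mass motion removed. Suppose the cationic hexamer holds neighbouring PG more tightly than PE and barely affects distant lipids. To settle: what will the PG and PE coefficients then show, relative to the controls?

The slope of mean square displacement against lag time gives a coefficient averaged over every lipid of that type, so each value blends slowed neighbours of the hexamer with distant lipids moving normally.

Could the bilayer still be relaxing from insertion at 100 ns? Local packing and area per lipid generally settle within tens of nanoseconds, helped by the staged equilibration, and removing centre-of-mass motion takes out overall drift. PG may still be gathering around the hexamer, but that would tend to understate its slowing. Reversing the comparison would take sustained flow of PG relative to PE across independent runs, which nothing here would drive. The 100–200 ns window is adequate for this question.

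PG coefficients should therefore fall relative to the matching peptide-free bilayers at both compositions, while PE coefficients fall proportionally less or stay near control values. The average PG decrease will be much milder than that of the bound molecules. I'll report peptide-to-control ratios for each lipid, with the spread across the three runs.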